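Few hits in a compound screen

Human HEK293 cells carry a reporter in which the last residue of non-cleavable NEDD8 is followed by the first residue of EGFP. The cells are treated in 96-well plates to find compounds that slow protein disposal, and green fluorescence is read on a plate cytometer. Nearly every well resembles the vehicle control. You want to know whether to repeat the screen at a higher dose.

Repair the reporter first. NEDD8 joined directly to EGFP's N-terminus can leave it nearly dark in mammalian cells, so real hits accumulate protein with little added signal. Insert a spacer of eight residues, which can restore fluorescence while keeping degradation fast.

Evidence across cell lines is thin, so test yours. Treat with 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Divide the rise in mean fluorescence by the rise in GFP band intensity on an unsaturated blot. Rescreen once this ratio approaches that of a known fluorescent, destabilized GFP on the same blot.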